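Cancer researchers tend to assume that calipers placed across a lump measure tumor. In a mouse's cheek they also span normal muscle, so a tiny tumor reads large however often it is measured. Imaging is needed to tell them apart.

Similarly, magnetic particles extracted from bacteria are often quantified by total iron. Intact cells are magnetic too, persist through washing, and probably add their iron to the yield. Both measurements include a bystander that repetition fails to remove.

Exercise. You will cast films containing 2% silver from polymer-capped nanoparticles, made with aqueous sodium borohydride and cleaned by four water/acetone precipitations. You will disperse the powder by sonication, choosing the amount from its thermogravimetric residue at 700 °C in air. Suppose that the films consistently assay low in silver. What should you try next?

Solution. The dose rests on a weight that cannot identify what is being weighed, so any bystander inflates it. Here sodium borate, derived from the reductant, can follow the particles through acetone as intact cells follow a magnet. It then survives heating and is measured with the silver, as muscle is with tumor. Too little powder goes into each film.

The residue therefore sets only an upper limit, and further acetone washes cannot be trusted to fix it. Measure silver in a nitric acid digest of weighed powder, then divide the target mass by that fraction. If it were 0.75, a film needing 30 mg of silver would take 40 mg of powder.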